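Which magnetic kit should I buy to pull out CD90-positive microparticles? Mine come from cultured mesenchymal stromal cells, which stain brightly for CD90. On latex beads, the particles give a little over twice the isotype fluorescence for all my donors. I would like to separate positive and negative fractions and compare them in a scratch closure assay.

**Best answer:** Sorting now could give you a "CD90-positive" fraction defined by stickiness, because antibodies can exceed isotype and particle-free controls on particles lacking their target. First, run the same antibody on equal amounts of identically processed particles from confirmed CD90-negative cells. Buy a kit only if your signal minus theirs consistently exceeds the variation among negative preparations. Also stain blocked, empty beads, since blocking may not prevent binding to latex. If that background persists, try staining and washing before coupling, keeping the negative particles in either order.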